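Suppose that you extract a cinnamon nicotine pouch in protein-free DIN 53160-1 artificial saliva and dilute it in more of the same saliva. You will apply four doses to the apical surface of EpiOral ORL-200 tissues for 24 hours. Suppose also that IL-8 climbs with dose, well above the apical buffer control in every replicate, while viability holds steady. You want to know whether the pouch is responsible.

**1. When would this pattern be misleading?**

It would mislead in primary oral epithelial monolayers in EpiLife. There, 5–20% protein-free saliva alone raises IL-8 dose-dependently, by up to about 15-fold, with normal viability.

**2. Which detail decides the present case?**

The model is three-dimensional ORL-200. In that tissue, this saliva gives no consistent IL-8 rise over apical buffer, even undiluted. Every dose also contains the same amount of saliva.

**3. What should you conclude?**

The vehicle doesn't account for the trend, so report a dose-dependent IL-8 response to the pouch extract.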